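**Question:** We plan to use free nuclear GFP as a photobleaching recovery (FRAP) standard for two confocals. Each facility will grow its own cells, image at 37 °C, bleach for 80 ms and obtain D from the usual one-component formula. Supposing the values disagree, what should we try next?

**Best answer:** Your formula gives every molecule one speed. When a population contains stragglers, a single fitted rate shifts with their number, especially if the measurement favours them.

Here, any slow GFP would linger in the beam and bleach more deeply. A few percent in one facility's cells could lower its D, and you would blame a sound microscope. Ignoring diffusion during the bleach also lowers D.

Fitted values can thus differ while the fast D is identical. Labs disagree on whether free GFP has a slow pool, so check both datasets. Simulate each instrument's actual bleach duration and imaging delay within the measured nuclear outlines, and fit one component first. Average residuals across nuclei and inspect the earliest frames. Add a slow pool only if it removes a reproducible mismatch, then compare fast D and slow fraction separately between facilities.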